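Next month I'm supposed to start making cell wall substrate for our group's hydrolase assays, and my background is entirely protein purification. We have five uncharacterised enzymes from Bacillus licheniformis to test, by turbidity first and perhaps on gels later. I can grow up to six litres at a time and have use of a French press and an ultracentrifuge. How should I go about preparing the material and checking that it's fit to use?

I'd make SDS-cleaned B. licheniformis walls as one pooled batch, ideally from the strain your enzymes came from. Harvest six litres at OD600 0.8, before spores form, and promptly boil in 4% SDS for 30 minutes to inactivate autolysins. Wash, French press three times at about 20,000 psi, and check breakage microscopically.

Remove intact cells at 2,000 g and pellet walls at 30,000 g. Treat with nucleases, then trypsin, reboil in SDS and wash at least six times in warm water, since residual detergent inhibits enzymes. Freeze in aliquots.

At OD600 0.6, good walls stay steady without enzyme and clear substantially with mutanolysin. Shake between readings, because settling mimics lysis. Gels need about 0.1% dry weight.

Strip half the batch in 10% TCA at 4°C for 48 hours and wash well. Test every enzyme on both halves, as some need teichoic acids or other wall polymers and others are hindered by them. If one later gives no band on gels, autoclaved cells of a less cross-linked derivative might clear more readily.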